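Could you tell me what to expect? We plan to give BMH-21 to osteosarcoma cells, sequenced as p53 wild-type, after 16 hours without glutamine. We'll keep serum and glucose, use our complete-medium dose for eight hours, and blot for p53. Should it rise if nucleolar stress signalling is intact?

The usual worry would be mutant p53, but your sequencing covers that. I'm more interested in your letting one dose, chosen under other conditions, give a yes-or-no answer. A working system looks dead whenever its response falls below detection. In fission yeast, a weakly phosphorylated Chk1 mutant can seem unmodified on a blot that serves well for wild type, until enrichment and a phospho-specific antibody reveal it.

Your deprived cells may be that weak responder, so I suspect p53 will stay flat even with signalling intact.

In glutamine-deprived colorectal cells, for unknown reasons, 1 µM CX-5461 can fail even to lower pre-rRNA, while 10 µM restores both that fall and the p53 rise. Your drug and line need their own titration. Run vehicle and one, three and ten times your dose in both media, measuring p53 and pre-rRNA against each medium's vehicle. Consider a downstream block only at a dose that lowers pre-rRNA without glutamine.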